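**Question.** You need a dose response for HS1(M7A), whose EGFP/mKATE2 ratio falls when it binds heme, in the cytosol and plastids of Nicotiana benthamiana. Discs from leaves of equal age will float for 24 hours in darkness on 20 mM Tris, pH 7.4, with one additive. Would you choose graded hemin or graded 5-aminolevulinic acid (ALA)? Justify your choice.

**Model answer.** Light-driven damage from porphyrins is the familiar concern, but the incubation is dark.

More important is that the target lies within unbroken cells, where an outside treatment may never touch it. In RNA extraction from sputum, bacterial DNA escapes a removal column, probably because it remains inside tough bacteria.

Leaf surfaces and cell boundaries could likewise separate hemin from the sensor, flattening the curve and falsely suggesting saturation. Hemin without surfactant can fail even in the cytosol, probably owing to weak uptake.

I would choose ALA, a precursor known to raise heme through the leaf's own pathway, at 0, 0.5, 1 and 2 mM. Ratios should fall in both compartments, as in mitochondria, whereas nuclei barely respond. Gabaculine at 125–500 µM for 24 hours should lower heme and raise them. Because hemin results differ between labs, I would check it in parallel, reading a response to ALA alone as a sign of poor delivery.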